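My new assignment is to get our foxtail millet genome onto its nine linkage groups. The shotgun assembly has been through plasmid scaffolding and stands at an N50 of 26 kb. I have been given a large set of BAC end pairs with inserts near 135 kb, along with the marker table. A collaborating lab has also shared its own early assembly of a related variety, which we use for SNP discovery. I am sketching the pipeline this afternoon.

BAC end data come from reading the two tips of a long clone and leaving its middle unread. For us, that middle holds about four scaffolds. If I link now, adjacent scaffolds may enter different chains threaded through the same region, and that region gets counted repeatedly. High clone coverage cannot be trusted to sort this out.

A shorter-range stage therefore has to precede the BACs. Our collaborators' assembly should serve despite its fragmentation, because few of its breakpoints will coincide with ours.

After checking collinearity with the markers, I will chain high-identity alignments into unique anchors. Where these put our scaffolds side by side on one of theirs, and two pieces of evidence agree, I will adopt that arrangement and its approximate gap. None of their sequence goes in, so our SNPs stay real. If the variety proves rearranged, I will request 40 kb fosmid ends.

Only afterward will I add BACs and assign linkage groups. I have no evidence specific to millet, so I will watch for a total span far beyond the expected genome size.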